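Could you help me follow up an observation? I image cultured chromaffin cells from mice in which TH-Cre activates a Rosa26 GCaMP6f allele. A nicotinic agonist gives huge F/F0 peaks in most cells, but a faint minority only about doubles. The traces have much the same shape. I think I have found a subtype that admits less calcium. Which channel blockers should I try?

Hold off on blockers and test for weak expression. TH-Cre can produce uneven GCaMP6f levels even from Rosa26. In barely fluorescent cells, autofluorescence probably supplies most of F0, which could shrink ratios around sevenfold without changing their time course.

Graph peak F/F0 against background-subtracted baseline at matched settings, and confirm that rise times and half-widths agree. Since brightness is only indirect evidence, stain for GFP and tyrosine hydroxylase. Summarize faint and bright cells separately, without claiming different calcium entry. For future cultures, consider Sox10-Cre, checking its uniformity in several mice.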